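Destroying a structure need not destroy its signal, since detectors respond to small parts. For example, some immunoassays count extracellular vesicles by two proteins on their surface. Adding Tween-20 to break the vesicles can increase the count, probably because each yields several scraps bearing both proteins. Anyone expecting a blank has confused the object with its markers.

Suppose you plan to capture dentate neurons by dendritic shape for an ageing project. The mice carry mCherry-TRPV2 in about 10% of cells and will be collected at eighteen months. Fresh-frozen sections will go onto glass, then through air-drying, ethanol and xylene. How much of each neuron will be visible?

Freezing and solvents damage these cells as detergent damages vesicles, and this marker is also a membrane protein. Assuming it lost would mean needlessly abandoning selection by shape. Don't expect the vesicles' gain in signal, but do expect somata and dendrites, which multipass fusions are known to preserve.

1. For morphology, use this fusion, ChR2-YFP or eNpHR3.0-YFP. Soluble reporters vanish on air-drying.
2. For somata only, pilot existing tdTomato or EGFP before switching, embedding fresh and keeping sections frozen until rapid dehydration.
3. With fusions, dry five minutes, then use 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute).
4. Identify dendrites at 40× and capture promptly.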